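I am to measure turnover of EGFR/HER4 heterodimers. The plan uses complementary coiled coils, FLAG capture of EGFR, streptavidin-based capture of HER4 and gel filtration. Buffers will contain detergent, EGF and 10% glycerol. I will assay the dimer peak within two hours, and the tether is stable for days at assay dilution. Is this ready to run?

The obvious worry is that the partners will separate on dilution, but the tether easily outlasts the assay.

I am less comfortable naming a fraction by where it emerges. A separation merges whatever behaves alike in it, and the label on the tube then overstates the purity. I remember that the nominally mitochondrial pellet from moth thorax holds plenty of nuclear DNA, perhaps because the nuclei are small or broken.

What could keep my complex company? EGF makes EGFR homodimers of nearly the same size, and I would still see both subunits on a gel. If they were half the pool, true heterodimer turnover could be anywhere from zero to twice my reading. I couldn't even claim a lower bound.

I don't know that this happens with HER4. But EGFR/HER2 can emerge from tethering, both affinity steps and gel filtration about half homodimer, a thinly documented and unexplained outcome. So the plan needs a composition measurement before it is ready.

I'll determine the EGFR:HER4 molar ratio, R, across the peak and in the assayed pool by quantitative mass spectrometry. Assuming just two species, my heterodimer fraction is 2/(R + 1). I'll assay EGFR homodimers alongside and subtract their share. I'll also try replacing EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. That disrupts homodimers while preserving HER2 binding and phosphorylation, but I must confirm HER4 binding and remeasure R before relying on it.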